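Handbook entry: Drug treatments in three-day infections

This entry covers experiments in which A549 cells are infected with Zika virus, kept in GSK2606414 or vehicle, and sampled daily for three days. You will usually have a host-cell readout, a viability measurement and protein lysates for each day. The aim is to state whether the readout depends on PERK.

In these cultures, GSK2606414 can block PERK throughout while also weakening IRE1α phosphorylation at 48 and 72 hours, though not at 24. The evidence is limited to one cell line and strain, so confirm the timing yourself.

1. Harvest mock and infected cells, with and without drug, on every readout day, because early selectivity may not last. Include tunicamycin controls with and without drug to show that the assays respond.
2. Blot PERK, phospho-IRE1α, total IRE1α and a loading control each time. Losing the slower PERK band confirms inhibition but says nothing about IRE1α.
3. Divide phospho-IRE1α by total IRE1α to get R. Percent inhibition is 100 × (1 − R with drug / R with vehicle). Inspect totals too, since protein loss inflates R.
4. Disregard ATF4 and spliced XBP1 once infected vehicle controls lack them, because they fade while the sensors stay phosphorylated.
5. If phospho-IRE1α drops, titrate at that time, but expect that the effects may be inseparable. In that case, report both and test attribution by depleting PERK.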